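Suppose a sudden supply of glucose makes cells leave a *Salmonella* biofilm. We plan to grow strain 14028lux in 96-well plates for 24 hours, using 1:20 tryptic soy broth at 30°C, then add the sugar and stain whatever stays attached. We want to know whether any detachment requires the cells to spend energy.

The usual test adds about 0.1% sodium azide, but that leaves this biofilm metabolically active, so continued detachment would prove nothing. A sound test follows from what each reading represents.

Crystal violet reports attached mass regardless of activity, so arrest needs its own proxy, luminescence. Read it every 15 minutes in zero and 0.5–10% azide, and take the mildest exposure that abolishes it. Expect about 6% (w/v) for 2 hours, which spares biomass. Trust less only if it also reversibly stops a disperser known to require active cells. These solutions are highly toxic and must never reach acids or drains.

The block lifts on washout, so glucose or vehicle must be added with azide retained, beside wells switched to azide-free medium. At 2 and 4 hours, calculate:

Fraction detached = 1 − (glucose stain ÷ matched vehicle stain).

Any block probably reflects stalled respiration, yet 0.92 M salt could contribute. Therefore repeat both measurements with 5.4% sodium chloride, and count survivors.

If salt behaves like azide, use a low-salt inhibitor. If only azide blocks detachment, and reversibly, conclude that detachment probably needs energy.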